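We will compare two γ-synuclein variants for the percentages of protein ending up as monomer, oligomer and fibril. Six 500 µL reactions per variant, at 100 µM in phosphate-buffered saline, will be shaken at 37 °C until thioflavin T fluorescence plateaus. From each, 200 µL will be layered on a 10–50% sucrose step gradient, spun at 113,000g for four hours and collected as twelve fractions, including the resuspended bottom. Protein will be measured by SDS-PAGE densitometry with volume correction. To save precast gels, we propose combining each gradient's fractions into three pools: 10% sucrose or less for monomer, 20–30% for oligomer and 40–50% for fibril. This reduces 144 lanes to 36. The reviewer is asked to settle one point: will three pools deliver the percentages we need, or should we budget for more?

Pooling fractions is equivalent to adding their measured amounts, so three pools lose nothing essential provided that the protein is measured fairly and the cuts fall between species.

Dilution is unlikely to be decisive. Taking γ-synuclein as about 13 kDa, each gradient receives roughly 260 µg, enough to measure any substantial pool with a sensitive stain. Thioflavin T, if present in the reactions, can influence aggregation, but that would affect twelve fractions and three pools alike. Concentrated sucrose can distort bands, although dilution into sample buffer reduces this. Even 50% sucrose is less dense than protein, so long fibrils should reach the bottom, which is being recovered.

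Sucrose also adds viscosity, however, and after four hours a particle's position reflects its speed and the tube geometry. Could two reactions with different fibril yields then produce the same profile? They could if one replaced some fibrils with oligomers that also reached the dense steps. No cut would fall between those species, and even 144 lanes would make the reactions look alike. A thioflavin T plateau would not settle it, since it does not measure the fraction converted.

Logic establishes only that ambiguity. That γ-synuclein can really behave this way is an empirical fact, as is the remedy. Dense oligomers of some variants accompany fibrils into 50% sucrose but stay soluble during a spin that clears fibrils from ordinary buffer. Whether these two variants make them has to be measured.

The proposal therefore needs an additional separation. Each reaction should first be spun without sucrose at 100,000g for 30 minutes, with the fibril percentage taken from the loss of protein relative to an unspun aliquot. The supernatant should go immediately onto the gradient, whose top pool gives the monomer share of the remainder and whose two deeper pools give the oligomer share. Electron microscopy of each variant's first pellet and dense pool should confirm these operational classes. The budget should be 60 lanes plus standards, allowing a total, a supernatant and three pools for each of twelve reactions.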